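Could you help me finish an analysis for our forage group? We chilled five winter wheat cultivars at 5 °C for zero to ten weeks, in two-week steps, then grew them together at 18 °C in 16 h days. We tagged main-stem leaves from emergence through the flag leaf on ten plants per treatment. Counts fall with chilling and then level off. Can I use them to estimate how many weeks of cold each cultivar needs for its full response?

Yes, you can use the counts. They would be doubtful in timothy, where leaf number often stays flat although cold strongly promotes heading, and where shoots that never flower can still have few leaves. Your plants are winter wheat, counted through the flag leaf. Their main apex produces leaves until it turns reproductive, so an earlier switch gives a lower total. Final leaf number is a standard measure of vernalization in this crop.

1. Calculate the mean count and its standard error for each cultivar and duration, including leaves that emerged in the cold.
2. Fit a declining line followed by a plateau: N = Nmin + b × max(0, S − t). Here N is leaf number, t is weeks of cold, b is leaves saved per week, and Nmin is the plateau.
3. Inspect the residuals, then report S as the saturation time, with a confidence interval. Your two-week spacing limits its precision.
4. Give the drop from the unchilled mean to the plateau as the size of the response.

State the temperatures and the 16 h photoperiod alongside the estimates, and compare your cultivars as planned.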